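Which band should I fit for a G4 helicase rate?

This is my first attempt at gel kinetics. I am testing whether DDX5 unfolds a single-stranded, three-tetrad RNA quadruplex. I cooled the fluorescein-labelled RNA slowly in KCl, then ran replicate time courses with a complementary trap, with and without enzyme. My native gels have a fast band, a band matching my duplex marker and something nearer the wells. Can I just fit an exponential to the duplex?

Use the fast band, once you have confirmed it against folded RNA alone. The upper material may be intermolecular quadruplex, so check whether it appears without protein and fades with lithium annealing. It yields the same duplex and could account for your entire product while the intramolecular fold survives.

Plot each species as a share of all RNA in its lane. If m is the fast band's share, unfolding is 1 − m(t)/m(0). Fit its decay for a helicase rate only if it consistently exceeds that with trap alone. If m holds steady, report no detectable intramolecular unfolding.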